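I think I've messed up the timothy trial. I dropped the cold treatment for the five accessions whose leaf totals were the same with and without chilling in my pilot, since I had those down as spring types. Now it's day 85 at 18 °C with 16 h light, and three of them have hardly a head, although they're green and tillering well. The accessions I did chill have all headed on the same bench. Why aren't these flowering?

Most likely those three do need chilling to head well at 16 h, and the pilot misclassified them. Leaf totals work in winter cereals, but in timothy even final counts often stay flat when cold greatly speeds heading or is required for it. Equal totals therefore leave the requirement undetermined. Check whether the unchilled pilot plants actually headed.

If they did, suspect daylength, especially if the pilot had longer days or summer daylight. Northern timothy can require cold at 16 h yet flower without it at 20 h.

Split five or so large tillers per accession under a dissecting microscope, since even stems with nodes can be vegetative. Developing spikelets mean they are just late, so give them another three weeks. If the tips are vegetative, divide the plants. Put half at 4 to 6 °C in 8 to 10 h days for 10 to 12 weeks, then return them to the bench. Give the rest 20 h days now, screened from the trial. Heads within about six weeks would give you a shortcut, with the chilled half as your fallback.

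The trial is salvageable. Leave a few plants untouched as controls, and record non-headers as "not headed by day 85" rather than missing. To compare heading dates across accessions, though, rerun all five with and without chilling, alongside a couple of those already chilled. Even the two that headed may be faster after cold. Classify them by heading date, proportion of plants heading and share of tillers with heads, and state the daylength.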